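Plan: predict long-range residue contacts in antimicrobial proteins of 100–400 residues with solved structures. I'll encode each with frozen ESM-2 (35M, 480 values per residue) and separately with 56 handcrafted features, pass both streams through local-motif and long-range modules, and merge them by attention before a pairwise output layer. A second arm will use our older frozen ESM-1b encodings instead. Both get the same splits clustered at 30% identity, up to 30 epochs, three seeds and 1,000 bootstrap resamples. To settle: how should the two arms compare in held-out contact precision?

With splits and downstream modules shared, the comparison turns mainly on how much contact information each frozen encoder supplies. The main risk is assuming that the newer model carries more. ESM-2 improves on ESM-1b at comparable size, but this version has 35 million parameters, 12 layers and 480 values per residue, whereas ESM-1b has about 650 million, 33 layers and 1,280 values. Long-range contact information grows strongly with capacity over this range, and the newer training recipe is unlikely to offset a nearly nineteenfold deficit. Freezing also prevents the small encoder from adapting.

The shared components could narrow the gap. However, handcrafted features usually describe composition and local chemistry, which say little about which distant residues pair. They would need to contain something like alignment-derived couplings to compensate, and a modest set of antimicrobial structures is unlikely to teach the output layers what pretraining missed.

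The wider ESM-1b input might also overfit or converge differently within 30 epochs. Projecting both encodings to the same width and selecting checkpoints on validation data should keep that effect smaller than the encoder difference.

The older ESM-1b arm should therefore give higher held-out long-range precision, by roughly several to ten percentage points among the top L predictions, where L is sequence length. A small test set could leave that lead statistically unresolved. Such a result would chiefly reflect model size, so testing whether ESM-2 is the better generation requires its 650M version, which should match or modestly exceed ESM-1b.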